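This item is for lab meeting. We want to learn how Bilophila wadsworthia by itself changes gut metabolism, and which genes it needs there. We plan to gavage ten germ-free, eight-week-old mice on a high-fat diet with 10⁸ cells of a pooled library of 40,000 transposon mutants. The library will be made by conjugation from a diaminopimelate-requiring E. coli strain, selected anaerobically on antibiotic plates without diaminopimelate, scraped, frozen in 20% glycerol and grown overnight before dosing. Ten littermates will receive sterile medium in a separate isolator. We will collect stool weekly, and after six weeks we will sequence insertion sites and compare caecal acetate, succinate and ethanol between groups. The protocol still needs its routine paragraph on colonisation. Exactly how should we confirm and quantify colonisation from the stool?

What would I normally use? Species-specific qPCR on weighed stool suits Bilophila, which is slow and fastidious on plates. But that only establishes its abundance, and our claim is about Bilophila by itself.

Could anything else be there? The mice start germ-free and live in isolators, so the inoculum is the main suspect. The sterile-medium controls never receive it and cannot vouch for it.

Doesn't omitting diaminopimelate remove the donor? It stops E. coli growing independently, which is enough when colonies are subsequently restreaked. Here whole plates are scraped. Non-growing donors could persist, neighbouring cells might supply diaminopimelate, and the donor carries the transposon's resistance marker. Neither freezing nor overnight growth guarantees its loss.

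Would a few survivors matter? Mice make no diaminopimelate, but diet or Bilophila might provide some, and there is no resident flora to exclude E. coli. It produces acetate, succinate and ethanol, exactly our readouts, and could also change which Bilophila genes are needed.

Would routine checks notice? Bilophila qPCR would not, insertion sequencing could discard donor reads as vector, and ordinary sterility plates would miss an auxotroph. The plates must contain diaminopimelate.

What should the paragraph say, then? I would write: "Collect fresh, weighed stool from every mouse before gavage and weekly. Quantify B. wadsworthia by qPCR for the taurine:pyruvate aminotransferase gene, tpa, against standards spiked into germ-free stool before extraction. Report genome equivalents per gram and the detection limit. Define colonisation as sustained quantifiable signal from week one, with controls negative. Test the inoculum before dosing, and every stool sample, by E. coli-specific qPCR and by aerobic culture on LB with and without 0.3 mM diaminopimelate at 37 °C for 48 hours. Withhold any inoculum yielding growth, and do not count mice with growth or persistent E. coli signal as monocolonised."

How sure am I? I am fairly confident Bilophila will establish. Donor carryover is only a risk, but one that could account for the whole metabolic result.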